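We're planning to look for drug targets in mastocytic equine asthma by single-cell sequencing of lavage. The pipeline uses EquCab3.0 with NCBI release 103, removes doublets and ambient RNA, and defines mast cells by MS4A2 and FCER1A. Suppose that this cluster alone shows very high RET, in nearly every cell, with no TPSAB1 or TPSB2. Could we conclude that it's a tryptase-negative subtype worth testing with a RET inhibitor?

Best answer: Reviewers would first suspect contamination from another cell type, but a signal confined to this cluster after your clean-up makes that unlikely.

Look instead at the shape of the result. Something that ought to be abundant is missing, and something unexpected is abundant in the very same cells. Wherever identities come from an imperfect reference, those can be two views of one labelling error. The sequencing measures a stretch of genome correctly, and the annotation supplies the wrong name for it.

That is probably what you would be seeing. In this horse annotation, tryptase appears to be labelled RET. Ordinary mast cells would give exactly your result, so it would support neither a new subtype nor an inhibitor experiment.

To decide, extract the protein encoded by the RET entry in your own reference, since other releases may differ. Don't rely on its product description, which could be wrong too. Tryptase is about 275 residues long, and the kinase about 1,100. Align the protein with human tryptases, looking for high homology and the catalytic histidine, aspartate and serine, and plot the entry beside MS4A2 and FCER1A. Agreement would be strong, though indirect, evidence for tryptase, without telling you whether it is TPSAB1 or TPSB2. In that case, write "tryptase (annotated as RET)" on your figures, and fix the mapping before the list goes into any pathway or drug-target database.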